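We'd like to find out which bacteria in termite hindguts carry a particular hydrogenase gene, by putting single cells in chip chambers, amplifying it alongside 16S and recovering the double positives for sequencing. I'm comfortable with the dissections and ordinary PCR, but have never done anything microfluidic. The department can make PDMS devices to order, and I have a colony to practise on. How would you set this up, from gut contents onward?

I'd use duplex probe PCR in a valved PDMS array and recover double positives with a needle. The Fluidigm digital array layout is a good starting point for your fabricators. Ask for several panels of about 1,000 chambers, each 5 to 10 nL, spaced for puncturing, on thin glass with a vapour barrier and hydration channels. Ask too whether the chambers can take two additions without washout. PCR mix can lyse fragile bacteria and separate the two genes, so it's safer to confine the cells first. You'll also need a pressure controller, flat-block cycler and fluorescence microscope. Practise filling and recovery with dye.

Get the duplex working in tubes first, starting with 400 nM primers, 200 nM probes and 0.1% Tween 20 to limit adsorption. Sequence hydrogenase amplicons from bulk gut DNA to design the probe, and amplify enough 16S for identification, at least 400 bases. Then test on chip with a mixture of known carrier and noncarrier cells, such as E. coli with and without your cloned target.

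Open five to ten hindguts into cold, filtered, buffered saline, disperse gently, and remove protists and debris with a brief slow spin. Keep that pellet, because your carriers could be protist symbionts. Wash the bacteria twice to remove free DNA, count them and check for clumps. Aim for 0.1 to 0.2 cells per chamber (about 25 per µL of final reaction for 6 nL chambers), with threefold dilutions either side. Partly fill the chambers with cells, add mix concentrated enough to finish at 1x, then seal. On a single-fill chip, add cells to the mix just before loading. Your bacteria may tolerate this, but check whether double positives fall when the mixture stands. Try ten minutes at 95°C for lysis, then 40 cycles. Include a blank and the final wash.

Recover isolated double positives into 10 µL of TE using a fresh needle each time, reamplify each gene separately and Sanger sequence. Pick some negative chambers to check carryover. Discard mixed 16S traces and trust pairings that recur independently, since cells sometimes share chambers.

If the chips prove troublesome, sorting single cells into 384-well plates makes recovery much easier, and is affordable when carriers exceed a few percent. Either way, stock your termites with their usual wood, because diet shifts the gut community.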